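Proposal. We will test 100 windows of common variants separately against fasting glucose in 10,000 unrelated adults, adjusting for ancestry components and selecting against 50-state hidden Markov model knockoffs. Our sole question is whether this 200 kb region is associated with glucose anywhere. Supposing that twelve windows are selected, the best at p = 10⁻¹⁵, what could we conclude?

Review. Stratification is the standard objection, and your ancestry adjustment addresses it. You are also comparing individually tested, correlated candidates with synthetic controls. When such controls capture too little of a neighbour's effect, empty candidates win too often. This is probably why your generator can exceed its false discovery target with marginal p-values, even for common variants, and several of the twelve might contain nothing causal.

However, you ask only whether the region is associated. Borrowed signal misplaces an association, but there must be one to borrow. Your best p-value also owes nothing to the knockoffs, and remains 10⁻¹³ after Bonferroni correction for 100 windows. Changing generators could not alter that answer. Run the scan as written and, given that result, report the region as associated.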